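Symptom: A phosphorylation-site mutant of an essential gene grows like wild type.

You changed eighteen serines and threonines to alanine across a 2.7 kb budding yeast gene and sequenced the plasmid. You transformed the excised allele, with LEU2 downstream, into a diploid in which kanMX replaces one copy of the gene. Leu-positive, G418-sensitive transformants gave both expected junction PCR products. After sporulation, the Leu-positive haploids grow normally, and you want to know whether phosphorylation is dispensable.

Possible cause: The haploids may carry only some of the substitutions. The diploid's other chromosome supplies wild-type sequence that could erase mutations through recombination or repair. Marker exchange and junction PCR locate the marker, while plasmid sequencing verifies only the input. Losses favor normal growth, and a lethal allele would leave only reverted or otherwise rescued survivors. The mechanism and frequency are not established, so check your own strains.

What to do:

1. Before interpreting growth, amplify and sequence the entire gene from genomic DNA of haploids from several independent transformants. Read all eighteen positions, especially those near fragment ends or far from LEU2. Mixed peaks suggest an extra wild-type copy.
2. Check tetrads for four viable spores and 2:2 marker segregation. If marked spores die, sequence the integrated allele in the parent diploid, which may hold the complete mutant.
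3. Label each strain by the substitutions it actually carries. Reverted sites are untested, and their loss does not show that they matter.
4. If sites keep reverting, put the complete allele with its native promoter on a centromeric plasmid, which needs no integration. Transform the heterozygous deletion diploid, sporulate, and recover haploids with both deletion and plasmid. Verify the allele again. Because copy number varies, compare against the wild-type gene on the same vector.
5. Check that phosphorylation fell. On immunoblots, divide shifted signal by the protein's total signal, then normalize to wild type on the same gel, using at least three independent samples. This is only a proxy, and some shift may persist.
6. Look for subtle defects in pathway kinetics, localization, and backgrounds that disable parallel pathways.

If a verified strain grows normally, phosphorylation at the confirmed sites is unnecessary under the tested conditions. Unmapped sites may still matter.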